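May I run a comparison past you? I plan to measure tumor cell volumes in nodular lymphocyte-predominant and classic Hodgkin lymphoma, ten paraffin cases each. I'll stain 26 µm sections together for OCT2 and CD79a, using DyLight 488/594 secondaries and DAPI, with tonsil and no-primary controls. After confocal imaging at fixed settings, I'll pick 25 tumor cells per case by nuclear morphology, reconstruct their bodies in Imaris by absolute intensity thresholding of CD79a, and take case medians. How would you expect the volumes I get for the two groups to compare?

Absolute thresholding counts only voxels that are bright enough, so your volumes depend on CD79a expression as well as size. Lymphocyte-predominant cells usually retain CD79a and should reconstruct reasonably well. Hodgkin and Reed-Sternberg cells, though, have largely lost their B-cell programme, so CD79a is usually weak or absent, as OCT2 often is. You could find them by their nuclei, but Imaris would return fragments or nothing.

I'd therefore expect the classic cases to come out artificially smaller, or unmeasurable, even though their cells are typically as large or larger. Good tonsil staining won't fix that. I'd add CD30 to outline the classic cells and check both groups' surfaces against manual tracing.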